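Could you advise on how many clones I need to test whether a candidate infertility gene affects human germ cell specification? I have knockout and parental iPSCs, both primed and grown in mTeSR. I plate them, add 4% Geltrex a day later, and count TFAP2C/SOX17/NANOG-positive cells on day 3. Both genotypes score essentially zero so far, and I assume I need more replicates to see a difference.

Germ cell-like cells arise beside amnion-like cells when matrix is added early, whereas a day's wait yields epiblast-like or amniotic cysts without them. Extra clones cannot reveal a defect while your parental control makes none.

Give both genotypes cold-mixed 4% Geltrex in mTeSR 2 hours after plating, including 10 µM Y-27632. Withdraw this ROCK inhibitor 24 hours after plating, and replenish the matrix daily. Stagger plating so every clone gets the same interval. Once parental wells reach a few percent on day 3, use the variation between clones and runs to plan replication.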